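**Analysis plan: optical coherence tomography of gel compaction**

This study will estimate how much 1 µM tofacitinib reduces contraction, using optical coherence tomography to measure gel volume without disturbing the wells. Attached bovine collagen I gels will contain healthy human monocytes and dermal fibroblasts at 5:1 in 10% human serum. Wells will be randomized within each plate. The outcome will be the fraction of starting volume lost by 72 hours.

Wells will receive drug or vehicle at either 0 or 24 hours, and each drug group will be compared with its time-matched vehicle. The times will not be pooled, because in this culture system tofacitinib strongly inhibits contraction after 24-hour addition but not after immediate addition, although the mechanism is unsettled. An early-only analysis would miss the effect, and pooling would dilute it. Viability will be verified, and excluding JAK will require negative results at both times with confirmed phospho-STAT3 suppression. The 24-hour contrast will be the primary estimate.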